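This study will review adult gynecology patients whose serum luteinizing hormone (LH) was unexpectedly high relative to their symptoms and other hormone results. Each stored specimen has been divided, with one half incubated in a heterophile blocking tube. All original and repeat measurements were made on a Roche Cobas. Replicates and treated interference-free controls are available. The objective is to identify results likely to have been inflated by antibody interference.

The customary analysis compares each treated result with its untreated partner and reads a substantial fall as evidence of interference. We will use that analysis.

It would be unsafe on the Beckman Access/DxI LH assay, where the tubes can themselves raise a minority of results severalfold or more, probably through an interaction with goat anti-mouse complexes on the particles. Our measurements come from Cobas, where LH is ordinarily stable after this treatment. We therefore need no additional study arm to look for that artifact.

We will first confirm that the controls remain stable and estimate the coefficient of variation (CV) from replicates. For each patient, percentage change will be calculated as 100 × (treated − untreated)/untreated. Changes exceeding 2.8 × CV will be flagged, so a CV of 5% would give a threshold of 14%. Flagged decreases will be classified as probable interference.

We will report the proportion flagged and the median and range of changes. Because no blocker neutralizes every interfering antibody, unchanged results that remain clinically implausible will be referred for further investigation.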